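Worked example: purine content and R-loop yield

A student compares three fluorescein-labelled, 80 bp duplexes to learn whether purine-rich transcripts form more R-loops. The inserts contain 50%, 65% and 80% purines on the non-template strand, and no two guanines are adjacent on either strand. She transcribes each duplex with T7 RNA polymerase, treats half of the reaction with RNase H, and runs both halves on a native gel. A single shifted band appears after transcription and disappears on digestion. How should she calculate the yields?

Such shifts arise when a transcript stays paired with its template and slows the DNA. RNase H destroys that RNA, letting the duplex close. Where the displaced strand folds into a stable G-quadruplex, some R-loops can survive and be missed, although laboratories differ on this and such templates need a digestion time course.

These duplexes lack the guanine runs that quadruplexes require, so ordinary subtraction is appropriate. The student should divide shifted signal by total DNA signal in each lane, subtract the treated fraction from the untreated fraction, and multiply by 100.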